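When does a spot in the right place identify a compound? Extracts of Trichoderma fungi can give one exactly where the plant hormone auxin runs. Yet it may stain the wrong colour, and fade when auxin's precursor is supplied, revealing a different metabolite.

Leaves engineered to make the drug precursor taxadiene set a similar trap. A booster enzyme increases a native substance with nearly the same chromatographic timing, imitating higher yield. Leaves lacking the taxadiene-making enzyme expose it. In both cases, matching on one property conceals a second substance.

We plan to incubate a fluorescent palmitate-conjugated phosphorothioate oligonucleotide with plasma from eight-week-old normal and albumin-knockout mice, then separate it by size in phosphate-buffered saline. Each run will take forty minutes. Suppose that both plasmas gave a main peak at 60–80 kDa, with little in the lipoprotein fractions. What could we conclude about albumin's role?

Only migration is being compared, and equal migration makes different things look like one.

- The 60–80 kDa peak corresponds to the spot or chromatographic peak.
- Albumin-bound conjugate corresponds to auxin or taxadiene.
- Knockout plasma corresponds to the leaves that cannot make the product.

Assuming a single carrier leads to one of two errors: that the knockout still contains albumin, or that albumin never carried anything. The match is imperfect, because carriers compete, so a substitute's share grows when albumin goes. The knockout signal cannot be subtracted as background.

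We could conclude only that something else of that size can carry the conjugate. Losing albumin need not send it to lipoproteins, and the normal peak doesn't prove albumin binding either. Histidine-rich glycoprotein, scarce but tight-binding, is a plausible and unconfirmed candidate. Measure Kd with and without palmitate for it, transferrin, albumin and lipoproteins. Rank them by concentration divided by Kd in each plasma, remembering that most other proteins roughly double in knockouts. Then test the assignments by selective depletion and add-back.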